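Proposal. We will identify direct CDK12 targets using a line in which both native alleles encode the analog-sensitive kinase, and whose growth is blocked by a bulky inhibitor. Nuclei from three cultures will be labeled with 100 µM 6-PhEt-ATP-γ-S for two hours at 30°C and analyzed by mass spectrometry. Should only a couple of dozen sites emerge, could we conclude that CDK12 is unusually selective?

Review. The argument treats the number of products detected as the number an enzyme can make, using a system validated only by loss of function. A growth response shows that an activity matters to the cell, however small that activity is. When little product forms, most targets fall below detection, and a broadly acting enzyme looks fastidious.

CDK12-AS at its native level can label nuclei this weakly. The kinase may be too scarce, or its sites may carry phosphate before the analog arrives, and these possibilities have not been distinguished. Either would shorten your list, and all three cultures would share the shortfall. You could report selectivity while missing most of the recoverable sites.

I would therefore not accept that conclusion. A knock-in that serves for inhibition may still be inadequate for mapping, so please express additional tagged CDK12-AS in this line. Show the increase by immunoblot and the association with cyclin K by immunoprecipitation. Before mass spectrometry, a thiophosphate ester blot of alkylated aliquots should show clearly more specific signal than the knock-in alone gives. Because extra kinase may label nonphysiological targets, compare candidates with inhibitor responses at endogenous levels. Finally, require recovery of the polymerase II C-terminal domain, searching its noncanonical repeats, before interpreting the list.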